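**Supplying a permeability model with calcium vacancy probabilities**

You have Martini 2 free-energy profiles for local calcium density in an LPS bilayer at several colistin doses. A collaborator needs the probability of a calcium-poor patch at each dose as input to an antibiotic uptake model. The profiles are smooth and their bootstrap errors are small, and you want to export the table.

The usual route is to integrate exp(−F/RT) below a density cutoff and divide by the integral over all densities. That relies on the depleted tail, where Martini 2 headgroups and their water can freeze. Higher doses freeze with less calcium removed, so the exported dose response could run backward. Errors are exponentiated: about 6 kJ/mol changes a probability tenfold. Bootstrapping will not reveal the problem.

**Diagnose.** For all windows, use matching late time spans to make averaged lateral maps of water in the headgroup layer, LPS core and calcium. Also plot the mean root mean square fluctuation of lipid A phosphates against calcium density. Relative to an unbiased, drug-free bilayer, frozen windows show pinpoint maps and suppressed fluctuations.

**Act.** Shade those ranges on each profile. If the cutoff region includes them, withhold the probabilities. Offer probability ratios between densities that remain fluid at every dose, if any do.

**Confirm.** Evidence for this behavior covers few membranes, and trimming is no proven cure. Test the trend atomistically, with and without colistin, before the uptake model depends on it.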